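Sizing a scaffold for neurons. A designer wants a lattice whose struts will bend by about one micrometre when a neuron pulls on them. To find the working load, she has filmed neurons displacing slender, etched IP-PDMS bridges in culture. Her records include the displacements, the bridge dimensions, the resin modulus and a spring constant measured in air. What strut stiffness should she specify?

The specification depends on the bridges' submerged stiffness. Wetting can lower it roughly sixfold, with little subsequent change at 37°C over two days, so the air value could yield struts six times too stiff. Theory without prestress errs oppositely, by threefold to eightfold, and should neither replace nor rescale a wet measurement.

She should measure lateral midspan stiffness by AFM in liquid, multiply by the filmed displacement, and divide that force by one micrometre. The new struts must meet this target when submerged. She must test them too, since the sixfold ratio is known for only one design.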